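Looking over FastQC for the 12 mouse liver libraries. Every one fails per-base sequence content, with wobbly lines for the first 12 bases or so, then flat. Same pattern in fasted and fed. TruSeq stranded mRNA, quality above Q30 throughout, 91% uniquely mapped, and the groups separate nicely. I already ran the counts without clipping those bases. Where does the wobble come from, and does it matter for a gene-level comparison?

The wobble comes from random hexamer priming during cDNA synthesis, and it doesn't matter for your gene-level comparison. Keep the counts you have.

The hexamers don't prime equally well everywhere, so fragments start more often at certain sequences. That skews base composition over the first 12 or so positions, after which the lines flatten. FastQC fails this module whenever A and T, or G and C, differ by more than 20 percentage points at any position. That rule suits randomly sheared genomic DNA, and good TruSeq RNA libraries routinely trip it.

Those bases are real transcript sequence. Clipping them would tidy the plot, but you would still have the same fragments, just with shorter reads. The bias does affect how efficiently each transcript is sampled, but you are comparing each gene with itself across libraries made the same way, so it essentially cancels. The matching pattern in fasted and fed, high base quality and 91% unique mapping all fit healthy libraries.

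You may see a few other FastQC flags that are also normal for liver:

1. Duplication is often high because albumin, apolipoproteins and major urinary proteins take a large share of the reads. Leave duplicates in, since removing them without UMIs discards real signal.

2. Overrepresented sequences usually come from those same genes or from mitochondrial transcripts.

3. The GC distribution can be a little lumpy, again because a few transcripts are so abundant.

Go ahead with DESeq2 or edgeR on the raw counts. For a quick biological check, Pck1, G6pc and Cpt1a should rise with fasting, while Fasn, Scd1 and Srebf1 should fall. If a reviewer asks about the plot, the standard reference is Hansen, Brenner and Dudoit (2010) in Nucleic Acids Research.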